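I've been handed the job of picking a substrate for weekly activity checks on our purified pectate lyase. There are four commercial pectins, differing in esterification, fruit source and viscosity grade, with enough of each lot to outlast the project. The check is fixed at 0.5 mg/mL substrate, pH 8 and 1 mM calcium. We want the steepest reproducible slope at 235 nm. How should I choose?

The obvious worry is variation between lots, but we'll never need to reorder.

These products do differ in several ways at once, which is how one trait comes to be credited with another's work. Lyases are often faster on short pectins, and length can predict their rates better than methylation does. Methylation also often shifts Km more than Vmax, so the winner might change at another concentration.

Both effects may well be present. To mislead me, though, they need me to explain the ranking by methylation or carry it to other conditions. I'm only asking which bottle gives the most signal in one fixed assay. If it wins by having short chains, it still wins.

I'll run all four in triplicate at 0.5 mg/mL, with equal enzyme and the usual enzyme-free blanks, and take the one with the steepest reproducible initial slope.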